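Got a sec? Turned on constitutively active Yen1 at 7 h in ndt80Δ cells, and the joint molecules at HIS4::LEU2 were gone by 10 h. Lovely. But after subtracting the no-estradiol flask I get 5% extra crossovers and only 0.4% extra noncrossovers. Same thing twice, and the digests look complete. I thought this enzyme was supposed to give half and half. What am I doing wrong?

Probably nothing at the bench. My bet is the subtraction. Arrested ndt80Δ cells keep making breaks, so your control keeps gaining noncrossovers. Yen1 probably cuts their young precursors too, so losses cancel gains and an unbiased enzyme looks crossover-specific. Plot raw values for both flasks at 7, 8, 9 and 10 h. A flat control largely rules this out.

The fix is to let junctions form, then stop new breaks. In a REC104-FRB anchor-away strain, add 1 µg/mL rapamycin at 7 h and estradiol at 8 h, checking that products plateau with rapamycin alone. Compare crossover and noncrossover gains from 8 to 12 h within the induced flask. I'd expect roughly half and half.

Also check that the two numbers are on the same scale. XhoI reports essentially all crossovers, whereas noncrossovers show up only if the central marker converts. Compare the equivalent bands within one XhoI/NgoMIV digest.

Only if the skew survives both would I try msh5Δ ndt80Δ to test whether ZMM proteins constrain cutting, though you'll have fewer joint molecules to work with.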